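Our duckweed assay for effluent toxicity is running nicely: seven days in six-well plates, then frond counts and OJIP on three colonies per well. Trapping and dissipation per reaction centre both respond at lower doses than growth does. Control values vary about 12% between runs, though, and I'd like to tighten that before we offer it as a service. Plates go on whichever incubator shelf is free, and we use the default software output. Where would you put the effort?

I'd put the effort into shelf position first. Duckweed acclimates to light and temperature well within seven days, so changing shelves can move your control fluxes. Map light at plate height and temperature in a dummy plate, then reserve one area with light within about 10% and temperature within a degree. Randomise positions, rotate plates daily and include a control well on each. If you need several shelves, put a complete dose series on each and treat it as a block.

Next, standardise the measurement. The default calculations are fine, but fluxes per centre depend on the flash intensity reaching the fronds. Lock the intensity, gain, Fo time point and software version, and fix the probe distance and liquid depth. Use mature fronds covering the aperture consistently, at the same time of day, after a fixed 20 to 30 minutes in darkness. Check raw traces for clipping or weak signal, and transfer colonies to clean medium for reading, since coloured effluent can distort the result.

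After that, tighten the starting culture. Use the same preculture age, usually seven to ten days under test conditions, with the same starting frond number and medium recipe. Keep lids on and watch for evaporation.

To see which matters most, run control plates from one culture on every shelf and read them in one session, repositioning and dark-adapting some colonies for a second reading. Shelf differences implicate the incubator, while poor repeat readings implicate the measurement. If both are small, look at the preculture. Average the three colonies, because the well is your replicate.

For the service, 12% between runs is already a workable start. Report responses relative to each run's controls, and keep a control chart of the EC50 for a reference toxicant such as 3,5-dichlorophenol. Keep growth alongside fluorescence, since it is the endpoint recognised by ISO 20079 and OECD 221. A stable reference EC50 will matter more to clients than identical control values.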